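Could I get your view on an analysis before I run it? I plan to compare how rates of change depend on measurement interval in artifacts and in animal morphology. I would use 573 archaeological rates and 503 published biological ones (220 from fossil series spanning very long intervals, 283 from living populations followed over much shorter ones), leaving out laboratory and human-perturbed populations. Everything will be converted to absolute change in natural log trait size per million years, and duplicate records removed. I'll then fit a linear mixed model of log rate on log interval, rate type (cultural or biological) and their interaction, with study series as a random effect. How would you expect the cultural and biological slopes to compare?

It helps to start with what the conversion does to your data. Log rate is log change minus log interval, so the slope is −1 if net change does not grow with time, −0.5 for a random walk, and zero for steady directional change. Negative slopes are thus largely built in, and the information lies in how far each sits above −1.

Pooling fossil and living populations means that the biological slope will mostly be set by the line joining two clusters. Could an offset between them, from fossil time averaging or different trait choices, manufacture a contrast with artifacts? Their typical intervals are roughly four orders of magnitude apart, so a twofold bias in measured change would move the slope by only about 0.08. Producing a slope difference of 0.25 would take about a tenfold bias. Averaging blurs brief fluctuations, but is unlikely to hide nine tenths of the difference between widely separated samples. Fitting the clusters separately is an easy check, though each estimate will be noisier.

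Taking absolute values also turns sampling noise into positive change, pulling slopes towards −1 where real changes are small. That affects both datasets, and noisy artifact assemblages would tend to conceal a shallower cultural slope. It would mainly matter if your contrast proved slight.

I would run the model as planned and expect both slopes to be negative, with the cultural one shallower. Animal dimensions commonly shift by a few percent over decades but only tens of percent over very long spans, implying a slope of roughly −0.8 to −0.9. Artifacts can accumulate copying drift and directional design changes over centuries, so my rougher expectation is −0.5 to −0.7. That interaction would mean that net cultural change grows more strongly with interval. Centre log interval within the archaeological range and keep your comparisons to that range.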